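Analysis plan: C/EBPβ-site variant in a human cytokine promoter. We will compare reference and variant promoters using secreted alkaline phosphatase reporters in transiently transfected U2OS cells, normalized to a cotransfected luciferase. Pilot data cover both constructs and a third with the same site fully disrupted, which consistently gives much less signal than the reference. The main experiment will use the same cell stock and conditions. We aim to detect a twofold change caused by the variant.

We will run n = 8(s/d)² + 2 independent experiments, rounded up, with d = 1 and s the pilot standard deviation of log2(variant/reference). A two-sided t-test of these log ratios against zero at 5% gives roughly 80% power.

Such planning fails when cells cannot activate through the site, as may occur with papillomavirus C/EBPβ sites in BRM/BRG1-poor C33A. Here, disrupting the site already lowers expression, so U2OS is suitable and standard planning applies. Because host effects differ across laboratories, the analyst should verify that control in each run.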